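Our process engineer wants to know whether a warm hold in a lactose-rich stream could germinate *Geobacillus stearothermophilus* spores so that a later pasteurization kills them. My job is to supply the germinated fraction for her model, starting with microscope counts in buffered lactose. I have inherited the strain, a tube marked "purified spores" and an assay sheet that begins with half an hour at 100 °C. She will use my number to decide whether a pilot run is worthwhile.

The word I need explained is "purified". If it means ethanol, these spores are already activated, and boiling them would leave at most about 5% germinating in sugar, however well they were rinsed. We could abandon the hold because of how I prepared a tube. I will trace its history and make new stock if nobody knows.

1. I will grow three independent crops for four days at 55 °C. Harvesting on day one or two, or drifting by 5 °C, can remove the response. Waiting a week can cost the very lactose response she needs.

2. Working stocks will get one activation. That is either 50% ethanol for one hour at 25 °C with four water washes afterward, or water washing, 30 minutes at 100 °C and ice. Water alone leaves them unresponsive.

3. Since this strain is new to me, I will first divide each crop among no treatment, ethanol, heat, and ethanol followed by heat. All will be incubated at 55 °C in plain buffer, in lactose and in 100 mM glucose, usually the stronger trigger.

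4. At zero and four hours I will classify 100–150 spores by phase contrast. The dark and grey ones give the fraction p, with standard error √[p(1−p)/n] for n spores. Anything under roughly 5% goes to her as below quantification. Kinetics can wait until a treatment responds.

5. Unresponsive portions will go onto rich agar, since they may be alive. I will judge lactose only from the singly treated portions.

The model gets a single-activation value, labelled with its preparation. I must also tell her that this guidance rests on a few strains in buffered sugar. Spores in her stream have a different history and surroundings, so we should repeat the comparison in that liquid before sizing any equipment.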